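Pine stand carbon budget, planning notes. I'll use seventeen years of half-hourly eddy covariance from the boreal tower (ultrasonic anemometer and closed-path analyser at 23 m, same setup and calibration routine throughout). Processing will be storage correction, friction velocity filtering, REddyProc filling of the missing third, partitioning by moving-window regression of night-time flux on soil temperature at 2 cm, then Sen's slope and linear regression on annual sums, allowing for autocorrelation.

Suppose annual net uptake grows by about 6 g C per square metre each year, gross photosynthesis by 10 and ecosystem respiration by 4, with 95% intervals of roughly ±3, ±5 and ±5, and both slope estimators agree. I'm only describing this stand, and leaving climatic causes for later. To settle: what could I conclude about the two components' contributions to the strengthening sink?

The main thing to weigh is that you measure only net flux. Photosynthesis is net uptake plus modelled respiration, so any partitioning error enters both components equally. Extrapolating from night-time flux and soil temperature can bias daytime respiration, but a steady bias shifts the totals and barely affects the slopes. For falling respiration to explain even half the strengthening, its slope would have to be −3 instead of +4. That requires an error growing by roughly 110 g C per square metre over the record, perhaps 10–15% of annual boreal respiration. This is unlikely with consistent instruments and a regression continually refitted to the data.

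Canopy growth beneath a fixed sensor could also alter the footprint and night-time mixing. In a reasonably uniform stand, with storage correction and turbulence filtering, I wouldn't expect that to reverse the attribution.

You could conclude that the sink strengthened mainly because photosynthesis increased, by about 10 g C per square metre each year, outpacing any change in respiration. The best estimate is that respiration offset about 40% of that gain, but its interval of −1 to +9 establishes neither a rise nor constancy. It does exclude a decline large enough to explain the trend. Treat the 40% as loose, and note that the two component estimates share errors.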